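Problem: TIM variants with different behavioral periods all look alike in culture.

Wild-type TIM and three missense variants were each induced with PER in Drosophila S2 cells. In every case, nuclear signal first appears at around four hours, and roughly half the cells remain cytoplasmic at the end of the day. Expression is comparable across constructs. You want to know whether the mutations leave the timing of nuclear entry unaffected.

Possible cause: Your subline may have too little importin α1, which binds TIM while TIM carries PER. A shared transport bottleneck can make different variants look identical.

Test: Immunoblot for importin α1. Most importantly, transfect wild-type PER and TIM with either constitutively expressed, full-length importin α1 or empty vector. Avoid constructs lacking the importin-β-binding domain, which bind TIM but import poorly. After two days, heat-shock for 30 minutes at 37°C and fix at zero, one, two, three, four, six and eight hours. Blind-score at least 100 cells per condition, separating nuclear from uniform staining.

Remedy: If importin makes entry earlier or more complete, repeat the variants with a fixed dose and compare onset and plateau within this subline. Retain unsupplemented wells, since excess could conceal a mild defect. PER with importin but no TIM should remain cytoplasmic.

Limits: Evidence for low endogenous importin is thin and mostly indirect, so rely on your own pilot. Extra importin does not appear to alter fly period, and conclusions about the clock require pacemaker neurons.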